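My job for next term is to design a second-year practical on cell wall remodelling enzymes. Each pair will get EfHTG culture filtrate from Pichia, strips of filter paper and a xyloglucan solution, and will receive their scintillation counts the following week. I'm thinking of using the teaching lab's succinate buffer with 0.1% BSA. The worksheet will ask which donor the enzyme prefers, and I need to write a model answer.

EfHTG's activity on paper is far lower in 0.1% BSA than at percent levels, while its xyloglucan activity hardly shifts. My model answer could therefore pass off a buffer effect as donor preference.

I'll pilot the class batch on both donors at 0.1% and 3% BSA, with triplicates and heat-inactivated blanks. If the paper counts go up, the class gets the higher level for both donors. If they don't, the stock buffer stays. On the worksheet, I'll require students to write the BSA concentration next to their paper-to-xyloglucan ratio.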